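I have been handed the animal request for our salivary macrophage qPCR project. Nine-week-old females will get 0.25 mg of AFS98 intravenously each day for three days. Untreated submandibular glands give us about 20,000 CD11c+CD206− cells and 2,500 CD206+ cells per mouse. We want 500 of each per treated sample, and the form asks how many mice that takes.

First I need a small pilot against isotype, counting each subset per gland, because the two may not fall together. Percentages would rise for any spared subset. CD11c+ cells should drop sharply. CD206+ cells may persist at this dose, but findings vary across labs, so I cannot bank on it. For now I will assume 5% retention of both, leaving 1,000 and 125 cells. With a 1.5-fold margin, the scarcer subset requires 500 × 1.5 ÷ 125 = six mice per sample. I will finalize that once my counts show which subset is limiting.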